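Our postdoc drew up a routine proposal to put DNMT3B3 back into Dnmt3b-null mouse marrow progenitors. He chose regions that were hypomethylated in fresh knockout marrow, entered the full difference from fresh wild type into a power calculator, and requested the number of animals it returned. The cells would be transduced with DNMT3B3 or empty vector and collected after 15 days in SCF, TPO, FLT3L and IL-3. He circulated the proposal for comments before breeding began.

The arms are right, but the animal request is probably too small. Deleting Dnmt3b leaves DNMT3A intact, and such cells partly refill their hypomethylated regions with only empty vector, apparently because culture maintains plentiful DNMT3A. Some of the difference he entered will have vanished by harvest.

He should multiply that difference by (1 − f), with f being the fraction recovered without treatment. To obtain f, he can carry vector-only cells through all 15 days and divide their gain by the fresh knockout-to-wild-type gap. This is worth doing because the drift is known from few replicates in one culture system. Failing that, he should use the top of the rough planning range of 0.25 to 0.5. Halving the effect approximately quadruples the animals required, assuming unchanged variance.

His final measure of rescue should be DNMT3B3's gain over the day 15 vector arm, divided by that arm's remaining distance from wild type. I would also add wild-type DNMT3A as a positive control, and test DNMT3B3 in Dnmt3a-null cells, where this cofactor should fail.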